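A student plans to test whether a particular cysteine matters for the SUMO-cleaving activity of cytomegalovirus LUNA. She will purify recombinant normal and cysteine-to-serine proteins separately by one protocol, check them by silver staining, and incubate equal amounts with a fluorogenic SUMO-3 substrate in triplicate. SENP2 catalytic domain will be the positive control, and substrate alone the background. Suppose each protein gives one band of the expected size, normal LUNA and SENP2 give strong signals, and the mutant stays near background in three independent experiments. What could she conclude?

Let's follow the mutant protein. It meets the same buffers, columns and waits as normal LUNA, then is diluted into the same substrate. Normal LUNA comes through active, so the handling itself is tolerable.

Because the mutant travels in a separate tube, could it pick up an inhibitor that silver staining misses? We would need something confined to that preparation and potent enough, after dilution, to erase nearly all activity in every experiment. With one protocol and a single substitution, we have no likely source. Mixing the two preparations would test this, but the conclusion needn't wait for it.

Could the mutant instead lose its shape along the way? A full-length band argues against degradation but doesn't show folding. Replacing sulfur with oxygen is a small change, so wholesale unfolding is unlikely unless the cysteine has a structural job. Even then, the residue would matter for activity, which is what she asked.

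She can therefore conclude that recombinant LUNA cleaves this SUMO-3 substrate and needs that cysteine for detectable activity under these conditions. The inactive mutant also argues against a co-purifying protease producing the signal. The result fits a catalytic cysteine, although it doesn't by itself prove that this residue is the nucleophile.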